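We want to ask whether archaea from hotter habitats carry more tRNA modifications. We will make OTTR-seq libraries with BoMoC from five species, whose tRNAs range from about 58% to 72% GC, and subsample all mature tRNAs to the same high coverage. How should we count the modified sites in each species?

Unequal depth is the usual objection, but your subsampling handles that. My concern is that you are tallying departures from a reference, so routine errors enter the total, and error-prone samples look richer. Viral RNA from mosquito bloodmeals can seem unduly diverse in this way, because surplus G-to-U changes, probably from oxidation, get counted as variants.

In your protocol, apparently unmodified G and C often exceed 5% misincorporation and pass even base-specific significance tests. One 5% cutoff would tend to flatter the GC-rich species, which could mimic a temperature trend.

Set the cutoff by reference base instead. Count sites above 10% for G or C and above 5% for A or U, provided that adjusted p is below 0.05 against that base's 75th-percentile rate. Tally weaker significant sites separately as moderate-confidence, and check that any trend holds without them.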